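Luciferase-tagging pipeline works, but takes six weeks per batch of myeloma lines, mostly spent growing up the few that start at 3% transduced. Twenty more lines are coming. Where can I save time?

The biggest saving is in raising the starting percentage of the difficult lines. Going from 3% to 30% saves a little over three doublings, or about one to two weeks for slow myeloma lines, and spares the survivors from struggling at low density.

As each line arrives, run a small 96-well pilot with three virus doses, comparing polybrene at 4 to 8 µg/ml, a poloxamer enhancer such as LentiBOOST, and RetroNectin. Use log-phase cells and concentrated virus, spin at 800 to 1,000 g for 60 to 90 minutes at 32°C, and check positivity and viability on day three. Easy lines can go straight through your existing pipeline. Give the hard ones their best condition on two consecutive days.

If you're using VSV-G and more virus barely helps, try a BaEV envelope, which often does much better on B-lineage cells. A line that resists VSV-G may be blocked only at entry and still take the same vector well through another receptor. BaEV is harder to produce at high titre and won't necessarily suit every line, so test it now on your known 3% lines. If it helps, include both envelopes in each pilot so the hard lines don't need a second round. Make and titre enough virus for all twenty in advance.

You can also simply start with more cells, if you have the cells and virus. Even at 3%, ten million cells gives 300,000 positives, enough for a healthy, diverse culture. Enrich once, around day four or five. Sorting is quickest if the vector has a fluorescent marker, while magnetic selection on a surface tag is gentler but means changing vectors. With antibiotic selection, run kill curves during the pilot and remove the dead cells afterwards.

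Keep the enriched cells at roughly 300,000 to 500,000 per ml, in small wells if necessary, with 20% serum, some conditioned medium, and IL-6 for dependent lines. Skip single-cell cloning unless you need it, since pools are faster and represent the parent line better.

Finally, let each line move at its own pace so the slow ones don't hold up a batch, and run luciferase, mycoplasma and identity checks during expansion. I'd aim for three to four weeks for most lines.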